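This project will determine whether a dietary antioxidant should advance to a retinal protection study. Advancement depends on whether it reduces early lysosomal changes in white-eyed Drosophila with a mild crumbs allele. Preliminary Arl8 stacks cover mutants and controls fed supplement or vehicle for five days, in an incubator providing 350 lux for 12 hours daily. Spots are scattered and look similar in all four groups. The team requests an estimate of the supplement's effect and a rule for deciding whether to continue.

Repeat the exposure with 12-hour days at 2,100–2,500 lux and fully dark nights before estimating any benefit. The defect requires light, probably to drive rhodopsin turnover, so the preliminary flies may have had nothing to correct. Continuous bright light is unsuitable because controls then form clusters too. With dark nights, this mutant's retina stays intact for ten days.

1. We will pilot the lamps, measuring lux at the vials. Controls should show Arl8 rows near the rhabdomere bases. Missing rows with few clusters suggest too little light, while frequent large clusters suggest overexposure or nighttime leaks. This check matters because the settings come from one allele in one laboratory, and failure in dim light is inferred.
2. All four groups will spend five days under the calibrated cycle at 25°C, on food containing carotenoids. Siblings kept in darkness should show no mutant increase.
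3. We will dissect about six hours after lights-on and process groups together. Analysis will require rows in vehicle controls and intact mutant rhabdomeres by phalloidin.
4. We will outline longitudinal ommatidia in the phalloidin channel, using slices at least 1 µm apart, and detect Arl8 spots at least five standard deviations above each region's mean.
5. Spot size and intensity will be averaged per stack and divided by that experiment's vehicle control mean. Stacks will then be combined into one value per fly. Spot number and aspect ratio will be omitted because they do not separate these genotypes.
6. For each measure, benefit will equal the mutant-minus-control gap on vehicle minus the corresponding gap on supplement.

The supplement will advance if vehicle-fed mutants show a clear increase, treatment lowers their values, and the confidence interval for benefit lies above zero. Without that initial increase, the run is uninformative. Improved morphology alone will not establish restored degradation or protection from degeneration.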